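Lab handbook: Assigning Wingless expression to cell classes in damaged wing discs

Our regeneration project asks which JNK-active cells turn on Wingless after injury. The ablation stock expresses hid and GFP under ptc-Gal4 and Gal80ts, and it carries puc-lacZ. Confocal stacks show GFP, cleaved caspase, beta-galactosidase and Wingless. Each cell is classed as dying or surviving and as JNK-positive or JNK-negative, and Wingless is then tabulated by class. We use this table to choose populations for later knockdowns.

1. Rear larvae at 18 °C, so that Gal80ts keeps hid switched off.

2. Shift them to 30 °C for 6 h. Do not leave them overnight for a bigger wound. Cells deep in apoptosis lose the reporter, probably as a consequence of dying. A 16 h pulse followed by recovery can therefore put dying cells in the JNK-negative class and steer the knockdowns toward survivors alone.

3. Return them to 18 °C for 6 h, then dissect. The reporter trails caspase activation by hours, so immediate dissection would leave both JNK-positive classes nearly empty.

4. Prepare two comparison sets. Discs fixed as the pulse ends show the reporter level before recovery. Identically shifted discs without hid show normal puc-lacZ and Wingless patterns, along with any effect of temperature.

5. Inspect the staining before classifying cells. Where caspase is active and the reporter remains at baseline, extend recovery first. Where death is widespread and only survivors carry the reporter, shorten the pulse. Seeing the reporter in dying cells takes priority over the amount of killing.

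6. After any change of driver, tissue or reporter, sample 0, 6, 12 and 24 h of recovery, because the useful interval may move. Even our standard times are starting points from qualitative imaging, which did not separate pulse length and cooling from total elapsed time. They may not suit phospho-JNK staining.

7. Record GFP and caspase status separately for each cell. GFP lasts through recovery and identifies the driver domain, including cells that survived hid. Such cells could be reacting to their own Hid, so do not list them as proven recipients of a neighbor's signal.

8. Tabulate Wingless only after these checks. If Wingless requires a later collection, do not treat reporter-negative dying cells in that collection as cells that never activated JNK.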